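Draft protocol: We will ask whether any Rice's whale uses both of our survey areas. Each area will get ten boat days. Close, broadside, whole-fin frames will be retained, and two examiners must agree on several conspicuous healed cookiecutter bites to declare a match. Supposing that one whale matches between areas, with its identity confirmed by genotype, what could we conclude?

Comments: A fixed screen precedes the matching, and such screens tend to lose atypical evidence. In genomics, a minimum length hides the shortest real stretches of DNA carried along by mobile elements. Here, the screen may lose oblique frames in which sunken scars show best, so matches could be missed.

That would matter for a rate of movement, or for a finding of none. You ask only whether any whale uses both areas, and no discarded frame could undo a confirmed match.

1. Screen the frames as drafted.
2. Confirm the match as planned.
3. Report that at least one whale uses both areas.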